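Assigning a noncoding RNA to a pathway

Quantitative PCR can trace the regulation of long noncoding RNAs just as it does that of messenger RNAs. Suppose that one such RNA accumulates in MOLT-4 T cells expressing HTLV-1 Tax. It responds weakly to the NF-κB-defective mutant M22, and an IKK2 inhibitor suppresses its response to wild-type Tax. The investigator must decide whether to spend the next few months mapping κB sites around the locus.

Compare induction at equal Tax protein levels before mapping anything. Tax stability in T cells depends on NF-κB, so both inhibition and mutation can remove the inducer itself, even with a constitutive promoter and unchanged Tax mRNA. Their agreement therefore cannot establish the pathway.

Blot the cultures used for PCR. Wherever Tax is reduced, lower the wild-type plasmid dose in untreated cells, holding total DNA constant, until the protein matches. Only a shortfall against that control supports a downstream NF-κB requirement. Reports of Tax depletion are mixed, so check your own line.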